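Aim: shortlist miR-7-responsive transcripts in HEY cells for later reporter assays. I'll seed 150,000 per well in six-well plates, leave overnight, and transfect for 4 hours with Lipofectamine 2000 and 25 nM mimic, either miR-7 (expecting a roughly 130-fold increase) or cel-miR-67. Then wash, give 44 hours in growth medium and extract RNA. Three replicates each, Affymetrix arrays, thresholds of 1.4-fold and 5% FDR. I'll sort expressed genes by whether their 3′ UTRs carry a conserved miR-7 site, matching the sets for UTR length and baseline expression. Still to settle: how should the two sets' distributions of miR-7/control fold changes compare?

A loaded miR-7 mimic pairs with seed sites in 3′ UTRs and promotes deadenylation and decay. Forty-eight hours is ample for this to lower target transcripts, although secondary responses will also have developed in both gene sets.

One concern is that the mimic could displace endogenous microRNAs from Argonaute, releasing their targets. Genes with conserved miR-7 sites often carry other microRNA sites, so this could oppose the expected repression. However, cel-miR-67 is delivered at the same 25 nM and should also compete for Argonaute, leaving only the difference in loading to affect the ratio. Matching UTR length further balances the burden of other sites. To erase the shift, the remaining derepression would have to fall selectively on the miR-7 set and rival direct repression, which is unlikely. The 130-fold rise does not itself show saturation, since it depends on the starting level and includes mimic trapped in endosomes.

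The distribution for genes with conserved sites should therefore be shifted towards lower miR-7/control ratios, with its cumulative curve lying to the left of the matched set, which should centre near zero on a log2 scale. A rough expectation is a median difference of 0.1 to 0.3 log2 units, with substantial overlap and a tail of stronger repression enriched for 8mer or multiple sites. Many real targets will miss the 1.4-fold threshold of about 0.49 log2 units, so the comparison should use all genes in both sets. Site-bearing genes that fall and pass both thresholds make a sensible reporter shortlist.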